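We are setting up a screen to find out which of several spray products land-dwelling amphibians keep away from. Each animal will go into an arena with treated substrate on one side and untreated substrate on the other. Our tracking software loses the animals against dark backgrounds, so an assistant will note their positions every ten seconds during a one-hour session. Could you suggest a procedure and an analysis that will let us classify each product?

An amphibian's position during its first hour in an arena can be a poor guide to where it spends the day. Some individuals stay motionless even after acclimatization, and a preference may show only as they settle to rest. Your sessions could therefore return about 50% for a strongly avoided product. Adding animals would merely tighten an interval that applies to that hour alone.

1. Film each animal for roughly 24 hours, with infrared illumination through the dark phase. This change matters more than any other.

2. Have your assistant score one image every 15 minutes. That makes 96 readings per animal instead of 360, and it works on dark substrate. Mean occupancy changes very little with sparse scoring, though weak effects can slip out of significance.

3. Allow more than 16 animals per product where possible, since individuals vary a lot.

4. Leave out readings in a central band, for example 2.5 cm wide in a 20 cm arena. Give each animal a score of 100 × treated readings / (treated readings + untreated readings).

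5. Run a Wilcoxon signed-rank test against 50% for each product, control the false discovery rate across the screen, and retest products that show a trend.

6. Verify that animals reached both sides, and graph the hourly and cumulative scores. Continue beyond a day if the cumulative curve is still moving.

7. Wherever continuous tracking is possible, calculate distance per hour spent on each side. A higher rate on the treatment is consistent with unwillingness to settle there, but does not confirm avoidance independently.

Classify any product with only a short negative test as unresolved. Support for this schedule comes from just one toad species on freshly sprayed sand, with elapsed time and time of day not separated, so let step 6 guide your duration. Natural soil may weaken the response, and avoidance in an arena does not establish safety outdoors.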